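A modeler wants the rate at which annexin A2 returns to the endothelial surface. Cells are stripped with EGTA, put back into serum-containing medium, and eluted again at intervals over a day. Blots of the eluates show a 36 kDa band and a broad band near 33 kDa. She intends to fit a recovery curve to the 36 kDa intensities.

Surface protein equals intact protein plus fragments, F = C + P. Here C comes from a chymotrypsin-like activity, probably in serum, and can dominate, while P comes from plasmin. Both run near 33 kDa. Blocking one enzyme leaves the other's term, so 36 kDa approximates the total only when both are blocked. Therefore include 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin throughout recovery. Evidence comes from one line, so verify against untreated and single-inhibitor wells using a C-terminal antibody. Before fitting, blot the medium, since protection can increase release.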